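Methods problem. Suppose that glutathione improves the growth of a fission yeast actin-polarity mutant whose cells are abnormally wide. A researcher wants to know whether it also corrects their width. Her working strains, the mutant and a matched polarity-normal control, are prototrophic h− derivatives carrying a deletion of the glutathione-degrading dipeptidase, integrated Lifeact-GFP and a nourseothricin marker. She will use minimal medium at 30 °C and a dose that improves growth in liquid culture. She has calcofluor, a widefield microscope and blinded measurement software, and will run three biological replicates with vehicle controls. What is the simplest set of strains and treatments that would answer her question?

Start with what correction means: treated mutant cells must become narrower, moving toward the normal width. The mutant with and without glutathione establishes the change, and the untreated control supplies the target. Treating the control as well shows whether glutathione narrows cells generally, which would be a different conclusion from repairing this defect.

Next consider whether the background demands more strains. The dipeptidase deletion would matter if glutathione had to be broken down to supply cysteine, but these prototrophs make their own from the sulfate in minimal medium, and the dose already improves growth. Lifeact-GFP is harder to pass over, because it binds actin and this is an actin mutant. Would unchanged width in tagged cells mean that glutathione can't correct it? Only if the reporter leaves the response intact, which vehicle controls cannot show. What actually happens was observed experimentally and couldn't be predicted: Lifeact can partly normalise mutant shape and may hide narrowing by glutathione. The evidence is thin, but the risk falls directly on her endpoint.

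She should cross out the reporter, keep the dipeptidase deletion, and measure calcofluor-stained mutant and control cells with vehicle or glutathione, blind and in three replicates. Before interpreting any negative result from tagged cells, she would need to compare them with these, since a narrower untreated tagged mutant would reveal suppression by the reporter.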